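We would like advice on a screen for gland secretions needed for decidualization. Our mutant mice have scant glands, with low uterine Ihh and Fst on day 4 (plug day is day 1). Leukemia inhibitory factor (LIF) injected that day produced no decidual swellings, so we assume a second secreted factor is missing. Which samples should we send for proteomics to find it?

Hold the screen until you know a second factor is needed. Low Ihh and Fst suggest weak progesterone signaling, so your LIF may simply have arrived before the uterus was ready. Proteomics would then mix differences in timing with missing secretions.

First, find when mutant Ihh, Hdc, Fst and Ltf approach day 4 control values. If that is day 5, inject 50 µg LIF intraperitoneally that morning and assess attachment on day 6 beside vehicle-treated mutants. The one-day lag is known from just one line, and targets that never recover make late rescue unlikely.

Next, ask whether longer priming restores decidua. Induce diapause by ovariectomizing both genotypes on the morning of day 4 and giving 2 mg progesterone subcutaneously each day from day 5 until collection. On day 9, give 25 ng estradiol subcutaneously with 50 µg LIF. Check attachment on day 10, and Bmp2 and Wnt4 on days 11 and 13.

If mutants match controls, early decidualization needs no further replacement factor under these conditions, though later pregnancy might. If a deficit persists, screen these stage-matched uteri.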